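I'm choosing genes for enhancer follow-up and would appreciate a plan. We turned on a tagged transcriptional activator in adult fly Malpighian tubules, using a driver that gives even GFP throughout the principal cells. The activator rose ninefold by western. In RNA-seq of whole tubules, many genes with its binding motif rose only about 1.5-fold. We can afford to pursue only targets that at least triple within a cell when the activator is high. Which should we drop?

A quick threefold cutoff could discard the very targets you want. Despite even GFP, the activator may accumulate in few cells, diluting their response in bulk RNA.

First stain its tag in identically induced tubules. Count all cells with a DNA stain, and measure the fraction f brighter than uninduced controls. If essentially all rise together, keep your cutoff. Otherwise, convert each gene's bulk ratio G to 1 + (G − 1)/f before filtering. This assumes similar cell sizes and baselines, with the other cells unchanged. At f = 0.2, a 1.5-fold change becomes 3.5-fold and qualifies.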